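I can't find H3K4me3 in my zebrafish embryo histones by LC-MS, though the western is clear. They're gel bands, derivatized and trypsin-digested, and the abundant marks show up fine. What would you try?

You're most likely losing the peptide during desalting or loading. With propionylation alone, the short H3K4me3 peptide barely sticks to C18, and the mark is often below 1% of H3, which a western can still detect.

1. Check your existing runs from the solvent front onward for the doubly charged ion at m/z 401.743, assuming a propionylated N-terminus. Search engines often miss it. If unmodified K4 and K4me1 are strong but K4me2 is missing too, poor retention is likely.
2. Cap with phenyl isocyanate after digestion, in place of a second propionylation, to improve retention. Start with 3 µL of fresh 5% (v/v) reagent in acetonitrile per 10 µL of digest in 100 mM TEAB for 90 minutes at 37 °C, since the usual 1% stock can under-label gel-extracted peptides. Avoid ammonium bicarbonate, which competes, and extract without formic acid, which impairs labeling. The target becomes m/z 433.248. Check abundant peptides for uncapped forms by searching with the cap as a variable modification.
3. Evaporate the acetonitrile, load in 0.1% TFA and bypass any trap column.
4. If K4me2 is visible, or you already get good phenyl isocyanate labeling, sensitivity is the likelier limit. Load more and use PRM, with a synthetic standard or mammalian histones as a positive control.

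Embryo stage matters too. H3K4me3 is scarce before genome activation, so establish the method on embryos at 24 hours or later.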